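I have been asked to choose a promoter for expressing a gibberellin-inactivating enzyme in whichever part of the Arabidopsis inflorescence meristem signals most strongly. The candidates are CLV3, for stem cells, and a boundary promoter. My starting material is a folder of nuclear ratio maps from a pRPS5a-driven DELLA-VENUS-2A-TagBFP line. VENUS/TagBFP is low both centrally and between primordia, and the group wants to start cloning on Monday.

My choice depends on whether those two low regions mean the same thing, and they may not. This promoter and fluorophore pair gives a central dip with no degron attached. I could spend months targeting stem cells because of the reporter's own pattern.

So I first need a matched nondegradable line, expressed in the meristem and imaged alongside the sensor. I'll align apices by center and primordia, use one cell layer, scale each control to its peripheral median, and average across plants to get B(x). Then I'll compare candidate regions using the sensor ratio divided by B(x). That assumes a shared multiplicative bias and isn't a validated correction, so the group should see both maps.

To call stem cells elevated, I also want the sensor's mean center/periphery ratio divided by the control's to fall convincingly below one when I bootstrap plants. It might, since real signaling can overlap the artifact.

On Monday I'll provisionally recommend the boundary promoter, because the baseline should be flat there. The CLV3 decision waits for the control.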